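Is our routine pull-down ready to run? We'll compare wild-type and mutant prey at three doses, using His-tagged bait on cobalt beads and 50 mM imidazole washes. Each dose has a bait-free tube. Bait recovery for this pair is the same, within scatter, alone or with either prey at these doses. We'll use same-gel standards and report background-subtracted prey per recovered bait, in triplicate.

Prey sticking to the resin is the usual concern, but your bait-free tubes account for that.

I also paused over the division, since your denominator goes through the experiment with the thing being measured. That distorts a comparison if the denominator responds to the conditions. In stringent imidazole washes, a prey that binds well can keep extra bait on the beads, lowering its own score and making a mutant seem less defective.

For that to happen, bait recovery must vary with prey, and yours matches bait alone for both variants at every dose. The remaining variation is random, and dividing may help reduce it. Run it as written: convert the bands to pmol, subtract background, divide by recovered bait and compare at matched doses.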